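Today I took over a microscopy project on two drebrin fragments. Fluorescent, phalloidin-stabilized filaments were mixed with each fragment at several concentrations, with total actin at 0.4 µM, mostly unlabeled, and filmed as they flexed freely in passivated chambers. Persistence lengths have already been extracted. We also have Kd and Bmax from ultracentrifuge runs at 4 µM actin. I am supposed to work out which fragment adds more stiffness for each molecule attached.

The movies give me stiffness, but the number attached would be borrowed from tubes with ten times as much actin. Sedimentation constants are only apparent, and changing the readout to imaging does nothing to make them portable. Subtracting bound fragment from the free pool is necessary, yet it cannot reveal a change in the constants themselves.

Suppose one fragment reaches only half its predicted coverage. I would credit it with half its real stiffening power and might reverse the ranking. Checking its partner would give me no warning.

I will therefore prepare both fragments exactly as for imaging, with 0.4 µM actin and the same dye fraction, phalloidin, buffer and temperature. I will spin ten times our normal volume at every fragment concentration filmed, subtract actin-free controls, and read moles of fragment per mole of actin from calibrated gels. Then I can plot persistence length against that ratio and compare initial slopes.

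This precaution rests on scant evidence with no known mechanism. If a fragment's measured curve matches its predicted one, I can keep extrapolating for that fragment over that range.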